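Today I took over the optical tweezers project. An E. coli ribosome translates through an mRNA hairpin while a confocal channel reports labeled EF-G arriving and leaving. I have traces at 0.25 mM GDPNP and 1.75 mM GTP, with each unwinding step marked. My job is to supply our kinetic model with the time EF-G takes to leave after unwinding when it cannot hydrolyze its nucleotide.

I cannot assume that a factor which arrives with GDPNP also leaves with it. Bound EF-G appears to exchange nucleotide over seconds, and in this GTP-rich mixture the replacement would usually allow hydrolysis and release. My present traces could therefore understate the lifetime in analog-rich conditions severalfold.

I will keep the total at 2 mM and collect 1:7, 1:1 and 3:1 GDPNP:GTP, plus a control without analog. Stalls may last tens of seconds, so I need recordings of several minutes, weak excitation and a bleaching calibration.

For productive visits, I will time unwinding to departure and fit a two-exponential mixture by maximum likelihood, censoring unfinished events. Every ratio gets its own slow lifetime and slow fraction.

More frequent stalls of unchanged length would fit an intrinsic lifetime. Stalls that also lengthen would support exchange, provided fluorescence stays continuous, since gaps could signal a second EF-G. In that case I will give the modelers lifetimes labeled by ratio and explain that exchange is an inference, because we never see the nucleotide itself.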